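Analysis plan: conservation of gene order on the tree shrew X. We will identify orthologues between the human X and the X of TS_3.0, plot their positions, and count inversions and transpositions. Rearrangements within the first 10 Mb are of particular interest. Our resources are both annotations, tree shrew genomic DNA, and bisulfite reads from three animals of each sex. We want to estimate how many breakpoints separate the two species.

The customary first move is to align everything labelled X and count breaks in order. Here that risks scoring an assembly error as evolution. The TS_3.0 X contains male-only sequence at approximately 4.54–6.14 Mb, likely misassembled Y, despite the assembly having no named Y.

We will therefore establish linkage before counting.

1. Bisulfite read depth will be tabulated window by window, preserving zero-coverage sites, because a chromosome mean masks the block.
2. Each animal will be normalised to its autosomes, and female values divided by male values.
3. Windows near two will be treated as consistent with X-specific sequence, and those near one with pseudoautosomal or autosomal sequence. Human pseudoautosomal boundaries will not decide the assignment.
4. A provisional threshold of about 0.3, taken from scaffold-level genome sequencing, will flag lower windows as candidate Y. Higher windows may still include Y sequence.
5. Flagged regions will be confirmed by male-specific PCR designed to discriminate against related X copies.

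Breakpoints will be counted only after misplaced blocks and their genes have been removed from the orthologue map.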